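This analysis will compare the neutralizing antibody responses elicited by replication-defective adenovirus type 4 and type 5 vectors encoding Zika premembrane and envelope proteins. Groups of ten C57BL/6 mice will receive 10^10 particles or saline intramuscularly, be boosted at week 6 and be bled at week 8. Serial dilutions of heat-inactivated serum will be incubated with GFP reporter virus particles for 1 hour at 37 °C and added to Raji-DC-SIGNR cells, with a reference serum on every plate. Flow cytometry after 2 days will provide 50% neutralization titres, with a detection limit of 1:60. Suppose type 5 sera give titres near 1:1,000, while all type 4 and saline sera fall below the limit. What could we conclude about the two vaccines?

The saline sera will establish that normal mouse serum does not block infection at these dilutions, and the reference serum will confirm that each plate can detect neutralization. Type 4 titres will be reported as below 1:60, and the groups compared by the proportion responding, with a geometric mean titre for type 5.

A particle is neutralized only when enough antibodies are bound to it, so scarce or non-neutralizing antibodies could go undetected in the type 4 sera. That would matter if we were claiming that the vector induces no antibody at all. Our comparison, however, concerns neutralizing activity, and serum that cannot reach the required occupancy at 1:60 has little of it. The same requirement applies to both groups, tested against the same particles on the same cells. Even if every type 4 serum lay just below the limit, a titre of 1:1,000 would be about 17 times higher, far beyond the roughly two- to threefold variation usual in such assays. Ten responders out of ten against none out of ten would also leave no serious statistical doubt.

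We would conclude that, at this dose and schedule in C57BL/6 mice, the type 5 vaccine elicits a strong Zika-neutralizing antibody response, while the type 4 vaccine elicits none detectable two weeks after the boost. Type 5 is the better inducer of neutralizing antibody, by more than about 16-fold.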